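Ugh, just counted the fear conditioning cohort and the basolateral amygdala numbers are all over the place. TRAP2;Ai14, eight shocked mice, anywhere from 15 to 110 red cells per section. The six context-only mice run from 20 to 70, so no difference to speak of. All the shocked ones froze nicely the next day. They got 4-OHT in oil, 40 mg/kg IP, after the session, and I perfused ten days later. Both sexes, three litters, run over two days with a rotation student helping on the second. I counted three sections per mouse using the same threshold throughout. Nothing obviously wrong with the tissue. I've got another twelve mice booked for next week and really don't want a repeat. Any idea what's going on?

My best bet is uneven 4-OHT delivery, on top of a control that already activates the BLA. The freezing shows that conditioning worked.

First, plot counts by day, injector, injection delay, sex and litter. Then count a region less dependent on shock, such as somatosensory cortex, in your existing sections.

1. If cortex rises and falls with BLA, suspect dosing. 4-OHT can precipitate, leak out or land in the gut. Prepare it fresh, check it is fully dissolved, and have one person give 50 mg/kg immediately after each session, pausing before withdrawing the needle.
2. If day two runs high, suspect handling stress. Habituate to handling and injections for five days, balance groups across days, and leave mice undisturbed for several hours afterward.
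3. If sections disagree within mice, suspect sampling. Count six atlas-matched sections blind, as cells per mm², separating lateral and basal nuclei.

Even with clean technique, a novel context tags many BLA cells, so the shock effect may be modest. Pre-exposure lowers that background, but can weaken contextual conditioning.

Next week, I'd run four mice first, two shocked and two home-cage, and hold the other eight until you see histology a week later. If labeling remains erratic, try aqueous 4-OHT with DMSO and Tween 80. If it is consistent but groups still overlap, measure Fos reactivation of tagged cells after recall, which is often more informative.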